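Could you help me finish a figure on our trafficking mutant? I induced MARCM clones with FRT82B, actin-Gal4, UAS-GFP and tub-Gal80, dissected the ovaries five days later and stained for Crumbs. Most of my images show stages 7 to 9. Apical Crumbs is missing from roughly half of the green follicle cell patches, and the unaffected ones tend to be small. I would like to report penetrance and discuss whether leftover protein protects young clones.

The natural first move is to divide affected green cells by all green cells. At your stages, that denominator may include non-mutants, because GFP can escape repression from stage 6, probably as Gal4 overpowers Gal80. A small normal patch could be either a young clone or a leak.

1. Rescore using only chambers younger than stage 6.

2. For stages 7 to 9, remake the clones with loss of ubiquitin-driven nuclear GFP as the marker.

3. Part the ovarioles gently with needles, and pipette only fixed tissue, using 1000 µl tips. Damage can strip both nuclear GFP and Crumbs from healthy-looking cells, imitating your phenotype.

4. Seek twin spots away from the naturally bright polar and stalk cells. Distrust patches with residual GFP or dim neighbouring nurse cells, and reject those with condensed DNA and diffuse nuclear signal.

5. Process both stocks without FLP in parallel to reveal leakage and damage. The leak has only been described informally, so your own controls matter.

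Then compare penetrance between markers at the same stage. Discuss perdurance only if unaffected mutants remain with the independent marker.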